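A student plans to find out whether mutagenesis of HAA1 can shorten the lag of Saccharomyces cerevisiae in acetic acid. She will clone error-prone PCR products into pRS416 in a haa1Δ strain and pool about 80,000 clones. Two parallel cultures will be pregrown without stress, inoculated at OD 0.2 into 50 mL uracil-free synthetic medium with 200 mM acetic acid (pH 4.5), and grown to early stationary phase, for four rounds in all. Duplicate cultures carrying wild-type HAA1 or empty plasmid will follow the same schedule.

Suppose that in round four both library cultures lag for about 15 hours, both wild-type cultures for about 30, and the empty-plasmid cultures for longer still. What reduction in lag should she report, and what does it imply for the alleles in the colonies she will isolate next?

Let's remember that lag measurements are designed for clonal cultures, whereas we have a mixture whose earliest growers set the curve. Could a rare variant make the whole pool look good? With a rough doubling time of four hours in acid, a 15-hour head start gives about tenfold enrichment per round. Whatever shortens the lag therefore also takes over, and by the end of round four it should be well represented among her colonies, although individual lags will vary.

Could we be selecting chromosomal mutations instead? The wild-type and empty-plasmid cultures had similar cell numbers and the same selection, yet remain slow. Host mutations would have to win in both library cultures and none of the four controls. That is possible, especially if they arose before the pool was split, but the deliberately diversified HAA1 is much the likelier source.

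So she should report a lag about 15 hours shorter, or 50%, for the enriched pools relative to wild-type HAA1. We expect many of her colonies to carry improved alleles, probably with repeats of a few winners, but we cannot assign that 50% to each one. Recovering the plasmids and retesting them in fresh haa1Δ cells will give each allele's own effect.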